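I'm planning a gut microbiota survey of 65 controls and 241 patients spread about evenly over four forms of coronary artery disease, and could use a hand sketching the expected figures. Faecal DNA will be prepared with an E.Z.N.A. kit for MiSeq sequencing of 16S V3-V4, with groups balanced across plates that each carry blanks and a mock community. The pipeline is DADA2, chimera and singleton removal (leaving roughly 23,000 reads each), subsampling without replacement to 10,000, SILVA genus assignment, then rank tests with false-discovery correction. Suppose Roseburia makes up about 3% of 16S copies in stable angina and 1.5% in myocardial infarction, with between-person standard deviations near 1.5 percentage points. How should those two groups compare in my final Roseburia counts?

Dividing 241 patients among four groups gives about 60 each. At 10,000 reads, 3% corresponds to 300 Roseburia reads and 1.5% to 150, with between-person standard deviations near 150 reads.

Subsampling discards over half the data, which could erase rare taxa and lower observed richness. That matters around 0.01% abundance, where only one read is expected, but Roseburia averages 150 to 300 times that level. Random subsampling preserves its expected proportion, and total counting noise is roughly 12 to 17 reads. Added in quadrature to a biological spread of 150, this raises the standard deviation by less than 1%.

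Extraction or primer bias could shift the absolute percentages, but it should act similarly in both groups. Erasing a twofold difference would require strongly group-specific recovery, which is unlikely with one protocol and balanced plates.

The final counts should therefore average about 300 per sample in stable angina and 150 in myocardial infarction, with overlapping, probably right-skewed distributions and some infarction samples near zero. The 150-read gap has a standard error of roughly 27, so a rank test should very likely remain significant after false-discovery correction, showing about half the relative abundance in infarction.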